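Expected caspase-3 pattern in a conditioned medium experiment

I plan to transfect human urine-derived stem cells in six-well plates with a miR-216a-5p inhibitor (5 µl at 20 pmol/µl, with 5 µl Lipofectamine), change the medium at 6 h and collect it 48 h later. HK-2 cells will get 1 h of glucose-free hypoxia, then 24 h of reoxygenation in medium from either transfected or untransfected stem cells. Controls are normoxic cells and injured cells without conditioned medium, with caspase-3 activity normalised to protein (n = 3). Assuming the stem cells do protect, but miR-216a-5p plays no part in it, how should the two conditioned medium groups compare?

The two conditioned medium groups should have about the same caspase-3 activity. Both should fall below the injured cells given no conditioned medium, and will probably remain above the normoxic baseline.

If miR-216a-5p contributes nothing to protection, inhibiting it leaves the responsible factors in place, whether these are growth factors, cytokines or other vesicle cargo. Both media should then suppress apoptosis during reoxygenation to a similar extent.

The point to weigh is that only one set of stem cells is exposed to lipid and oligonucleotide. Could that alone weaken its medium? It would need either to carry a toxic amount of reagent over to the HK-2 cells or to substantially impair the stem cells. You are adding 100 pmol of inhibitor, which is 50 nM in a typical 2 mL well, with 5 µl of Lipofectamine. These are ordinary doses. Changing the medium at 6 h removes most of the free complexes before conditioning begins, leaving perhaps a few percent as a rough estimate, so direct toxicity to the HK-2 cells is unlikely. The short exposure also usually leaves a healthy culture largely intact. A small loss of stem cells could make the medium slightly less potent, but should not abolish protection, and a slight shift would be hard to distinguish from ordinary variation with three replicates.

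If you did see a clear loss of protection, you would need a scrambled inhibitor transfection to assign it to the microRNA. Under your stated assumption, however, that loss is not the expected result.

Expect the lowest activity per milligram of protein in normoxic cells, the highest in injured cells without conditioned medium, and the two conditioned medium groups close together in between.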